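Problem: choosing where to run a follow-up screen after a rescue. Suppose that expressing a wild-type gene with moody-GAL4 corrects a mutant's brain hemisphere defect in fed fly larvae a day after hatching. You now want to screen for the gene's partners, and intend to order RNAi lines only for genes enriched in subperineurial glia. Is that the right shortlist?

Background: A rescue arises when enough product is restored in cells that can correct the defect, whether or not you meant to target them. Here moody-GAL4 labels most subperineurial glia and almost every second neuropil glial cell, and chances are that both receive the product. A subperineurial shortlist could therefore miss the partners you want.

Check: Put a nuclear reporter under your driver, reproducing the rescue's age, food and temperature. In roughly ten Repo-stained hemispheres, type each glial nucleus by location and morphology while blind to the reporter. Calculate the proportion labeled within each type and the proportion of labeled cells that are subperineurial.

Action: If the signal is restricted to subperineurial glia, keep your shortlist.

If neuropil glia are substantially labeled, credit the rescue to the labeled cells collectively. Consider repeating it with a driver or GAL80 shown to exclude neuropil glia. Continued rescue would favor the original shortlist, whereas lost rescue would keep neuropil glia in contention.

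If both types are labeled and you cannot separate them before ordering, include genes expressed in either population.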